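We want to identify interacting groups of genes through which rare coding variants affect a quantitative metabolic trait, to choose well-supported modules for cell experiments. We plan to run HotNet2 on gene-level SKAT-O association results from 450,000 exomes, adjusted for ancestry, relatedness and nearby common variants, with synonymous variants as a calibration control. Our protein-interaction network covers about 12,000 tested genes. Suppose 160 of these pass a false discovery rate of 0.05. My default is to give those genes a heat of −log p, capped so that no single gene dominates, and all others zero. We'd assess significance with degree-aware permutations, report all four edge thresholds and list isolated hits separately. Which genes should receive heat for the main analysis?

The choice depends on what zero heat does in HotNet2. Heat diffuses over the whole network, but modules are strongly connected components of a directed graph of exchanged heat. A gene with zero heat sends none, so it cannot join a module. The default therefore finds groups among the 160 hits and cannot recruit subthreshold partners.

That restriction might seem to break up pathways whose hits do not interact directly. However, diffusion still passes through unheated proteins, so hits sharing an intermediate can be grouped if they exchange enough heat. With 160 candidates there is room for several modules, although clustering is not guaranteed.

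Heating every gene would admit weaker true signals, at a cost. Using base-ten logarithms, a null gene has an average heat of 0.43, so about 11,840 such genes would contribute roughly 5,100 units. The discovery threshold is near p = 0.05 × 160/12,000, or a heat of 3.2, and even an average capped heat of 10 would give the hits only 1,600 units. About 120 null genes would also exceed a heat of 2 and could join modules through favorable positions. By comparison, only about eight of the 160 hits are expected to be false. For choosing well-supported experimental targets, losing some sensitivity is a reasonable trade.

The remaining risks are already addressed. The cap limits dominance by extreme associations, degree-aware permutations account for well-connected hits, and reporting all four thresholds exposes fragile groupings. The association adjustments and synonymous control guard against miscalibrated inputs, while the separate list preserves isolated hits.

The main analysis should proceed as planned, with capped −log p heat on the 160 significant genes and zero on all others.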